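How do you tell whether a molecular motor is turning? One way is to attach a bead and accept only tracks that form clear circles. Many real rotors trace blobs, however, and the tidy survivors can be disproportionately slow. Demanding the look of an ideal example removes a class of true cases and distorts the picture of the population.

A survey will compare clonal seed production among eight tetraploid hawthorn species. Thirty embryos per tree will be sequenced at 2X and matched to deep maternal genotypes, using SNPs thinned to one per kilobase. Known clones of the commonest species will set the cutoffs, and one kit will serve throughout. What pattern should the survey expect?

The commonest species defines a good clone, as the circle defines a good rotor. Any mother whose clones give untidier matches will have them discarded like blobs. Worse, they will be counted as sexual, so apomixis could appear confined to trees resembling the reference.

In apple, some genotypes differ from their own sequence enough to imitate a pollen parent's contribution, although ploidy, coverage and kit match those of normal relatives. The cause is unknown, and in hawthorn this is only a suspicion. To settle it, prepare one to three libraries from every mother's DNA and sequence them at 2X with her embryos. Inspect the scores tree by tree. An affected mother should fall below the pool herself, and her family then needs its own cutoffs before any embryo is called outcrossed.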